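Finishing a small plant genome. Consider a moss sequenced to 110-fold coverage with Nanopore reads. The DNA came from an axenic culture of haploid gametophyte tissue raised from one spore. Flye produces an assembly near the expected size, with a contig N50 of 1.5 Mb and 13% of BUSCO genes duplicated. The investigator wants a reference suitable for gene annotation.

In highly heterozygous diploids, divergent alleles can duplicate loci and fragment contigs. When one purge fails there, it is worth repeatedly removing haplotig reads, reassembling and choosing the best round. This culture, however, carries a single haplotype, so there are no alternative alleles to remove. Its duplicated genes are most likely real paralogs, and its contig breaks probably reflect repeats. Discarding reads would risk deleting real sequence. Proceed in the ordinary way by polishing the assembly, checking coverage and contamination, masking repeats and annotating, with the duplicated genes retained.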